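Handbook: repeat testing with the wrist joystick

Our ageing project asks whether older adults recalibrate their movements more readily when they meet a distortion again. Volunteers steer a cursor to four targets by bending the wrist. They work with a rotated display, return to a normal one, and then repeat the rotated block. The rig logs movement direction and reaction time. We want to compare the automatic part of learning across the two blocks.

1. Leave out occasional "stop aiming" trials. People sometimes fail to switch, and they aim far more early in relearning. Leftover strategy then resembles faster recalibration.
2. Clamp the cursor 15° off target for 80–100 four-target cycles per block. Tell volunteers that they cannot control its direction and should ignore it and move straight to the target. Nothing then needs switching off.
3. Finish each block with ten no-feedback cycles. Keep the preceding pauses equal, since about a quarter of adaptation fades within a minute.
4. Between blocks, reverse the clamp until median direction stays within 5° of the target for six cycles. Then give at least thirty true-feedback cycles, checking for rebound after one-minute breaks. Residual learning also imitates savings.
5. Give a control group equal true-feedback practice before its first clamp. That practice alone can lower adaptation by a few degrees, so judge weaker relearning against this group.
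6. Predefine cycles 3–7 and the last ten, test two-sided because relearning may shrink, and compare whole curves by cluster permutation. Conclusions cover recalibration only.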